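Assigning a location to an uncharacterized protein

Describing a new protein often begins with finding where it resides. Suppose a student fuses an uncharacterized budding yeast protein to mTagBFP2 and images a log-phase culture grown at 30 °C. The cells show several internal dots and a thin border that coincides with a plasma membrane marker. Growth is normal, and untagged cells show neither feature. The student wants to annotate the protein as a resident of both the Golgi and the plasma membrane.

Rebuild the fusion with GFP before assigning the protein to the surface, preserving the promoter, linker, terminus and copy number. Image the two strains together on at least three separate days, recording each day's fraction of bordered cells. Accept the surface location only if GFP reproducibly shows it too. A border confined to mTagBFP2 is a probable artifact.

Many mTagBFP2 fusions to internal proteins appear at the plasma membrane in one experiment and look normal in another. Because this signal really is fluorescence at the membrane, it passes both untagged and marker controls. Healthy growth cannot exclude it. The evidence is qualitative and the cause unknown, so an individual border may still prove real.

Assess the dots separately against Golgi and other punctate markers, using about 30 cells in each of three replicates. Count dots that share a z-section and overlap by more than half their area, then divide by each channel's total. When brightness differs, use the channel with fewer dots. Seek over 44% for the intended compartment and under about 5% elsewhere, grouping late Golgi with early endosomes.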